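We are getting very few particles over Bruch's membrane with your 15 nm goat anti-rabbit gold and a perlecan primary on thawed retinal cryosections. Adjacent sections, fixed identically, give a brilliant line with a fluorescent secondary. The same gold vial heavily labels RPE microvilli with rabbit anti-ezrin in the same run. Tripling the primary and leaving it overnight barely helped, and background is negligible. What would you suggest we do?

Add an unconjugated bridging antibody. The likeliest problem is access: fluorescent antibodies reach perlecan throughout the section, whereas 15 nm gold barely enters the dense matrix of Bruch's membrane. Your ezrin result shows that the vial works on an exposed target, and more primary cannot help if the gold cannot reach it. A bridge may reach buried primaries and give the gold more accessible binding sites.

After your original primary dilution, try unconjugated goat anti-rabbit IgG at your fluorescent secondary's concentration for two to three hours. Wash, then apply 12 nm anti-goat gold, about 1:15, for two hours. Block with IgG-free BSA, never goat serum. The bridge adds up to 10 to 15 nm between epitope and particle and may not help every target, so compare adjacent sections using your current method, and include controls without primary and without bridge.

Alternatively, try 5 to 6 nm gold or ultrasmall gold with silver enhancement. Ultrasmall gold, ideally on a Fab fragment, offers the best penetration. Start around 1:50 to 1:100 for one to two hours, wash, fix in 1% glutaraldehyde and rinse thoroughly in distilled water before enhancing. Use nickel grids and a short time series to reach about 10 nm. A marked rise in counts supports steric exclusion.

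If labeling remains sparse, try unmasking with heparinase III, provided your antibody recognizes the core protein. The fallback is pre-embedding labeling of lightly fixed cryostat sections with ultrasmall gold, which allows overnight penetration.

Even a good result may look modest beside the fluorescence, which sums signal through the section's thickness, so judge it by particles per micron along the RPE and choriocapillaris basal laminae.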